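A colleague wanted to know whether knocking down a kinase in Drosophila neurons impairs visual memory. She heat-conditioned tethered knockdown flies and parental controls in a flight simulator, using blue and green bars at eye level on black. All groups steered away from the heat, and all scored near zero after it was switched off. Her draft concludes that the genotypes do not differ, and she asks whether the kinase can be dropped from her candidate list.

Keep the kinase on the list. A memory defect cannot show up when the controls have no memory to lose, and the likely cause is the display. Against black, eye-level or lower patterns can support normal discrimination and heat avoidance while leaving almost no learned preference. Good training performance therefore does not validate this assay.

Raise the bar centers to +20°. For bars 20° high, put the edges 0.176 and 0.577 arena radii above the eye. Level each head under a scaled eyepiece with the clamp in its rig orientation, because upward pitch subtracts from frontal retinal elevation. Uneven mounting between groups could even mimic a genotype effect.

Next, establish memory in the controls, scoring (safe time − punished time)/total time without heat. The recommended angle rests on young females of one wild-type strain, so try separate control groups every 10° from −20° to +30°, compare them by Kruskal-Wallis test, and verify the choice with new animals. Only then repeat the knockdown comparison, using that geometry for every genotype.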